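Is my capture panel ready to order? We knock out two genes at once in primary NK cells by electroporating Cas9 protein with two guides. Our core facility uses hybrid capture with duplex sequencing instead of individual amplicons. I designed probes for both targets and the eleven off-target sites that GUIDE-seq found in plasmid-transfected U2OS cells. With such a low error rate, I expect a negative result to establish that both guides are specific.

Add probes first, because accurate reads cannot reveal editing at loci you never capture. All eleven sites could be negative in NK cells while others are edited, since tag capture misses infrequent breaks and sites can rank differently between systems. For each guide, search the genome with COSMID, allowing up to three mismatches in the 19 PAM-proximal bases. Cover every predicted site plus your eleven. Sequence NK cells edited at the intended dose alongside matched controls, confirm weak signals in other donors, and report the panel and its detection limit.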